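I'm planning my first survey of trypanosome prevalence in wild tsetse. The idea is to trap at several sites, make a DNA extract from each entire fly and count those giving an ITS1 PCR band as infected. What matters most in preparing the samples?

The body part matters most, so extract only the head plus proboscis. PCR also picks up trypanosomes that a fly has simply swallowed, and whole flies can therefore exaggerate infection. As a working estimate from the bench, an infected meal stays detectable for up to eight days in the abdomen but about one in the head. With wild flies feeding roughly three or more days apart, heads should give fewer such positives. Use a fresh blade and dish per fly, store the abdomens, and describe each positive as "trypanosome DNA detected".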